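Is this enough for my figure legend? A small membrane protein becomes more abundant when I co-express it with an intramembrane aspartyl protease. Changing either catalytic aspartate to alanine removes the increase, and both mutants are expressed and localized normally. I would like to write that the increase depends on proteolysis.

Add a mutant that cannot cleave but keeps both aspartates, such as a PAL-motif mutant, and confirm its inactivity on a known substrate. The aspartates can also help bind and protect an uncleaved partner, so both your mutants may have lost two functions. Measure abundance and co-immunoprecipitation for every construct. If the PAL mutant still raises your protein, cleavage is unnecessary. If all inactive mutants bind but fail to raise it, favor proteolysis. If they all lose binding too, you cannot tell. For now, write only that the aspartates are required.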